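A step meant only to prepare or detect a molecule can also remodel it, increasing the apparent variety in a sample. In mass spectrometry, a discharge source running on very dry gas breaks small ketones apart while charging them, probably because the proton transfer becomes unusually energetic.

In protein cleanup, acetone precipitation from basic solution can give histones heavier companions that mimic natural variants. Reactive products of the acetone are probably responsible. One procedure removes pieces and the other adds them, but both misrepresent what was originally there.

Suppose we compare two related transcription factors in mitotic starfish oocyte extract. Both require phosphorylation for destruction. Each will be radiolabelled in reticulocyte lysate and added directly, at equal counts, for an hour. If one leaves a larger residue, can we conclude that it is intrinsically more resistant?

Both substrates pass through a reactive step before the test, and such steps need not affect different molecules equally.

| Role | Earlier cases | This assay |
|---|---|---|
| Intended job | Charging or precipitation | Translation |
| Extra activity | Cleavage or addition | Phosphorylation |
| Misread product | Fragments or false variants | Possibly the residue |

Reticulocyte kinases can prime one muscle factor for faster hyperphosphorylation in mitotic frog extract, letting it escape degradation. Whether this occurs in starfish needs checking, but the more heavily primed factor could look falsely resistant.

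Split each translation. Treat one part with alkaline phosphatase on beads for 30 minutes at 37°C, and leave the other untreated. Use desalting spin columns on all four preparations, removing the beads, then test them in the same extract. Add up every band when calculating survival. A gap that closes after treatment implicates the lysate, whereas one that persists supports a difference between the proteins.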